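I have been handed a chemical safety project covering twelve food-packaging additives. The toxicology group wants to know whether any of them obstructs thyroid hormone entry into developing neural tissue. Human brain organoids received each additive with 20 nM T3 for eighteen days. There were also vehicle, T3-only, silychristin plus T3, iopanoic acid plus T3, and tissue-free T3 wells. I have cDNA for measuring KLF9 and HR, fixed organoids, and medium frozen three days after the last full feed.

My first thought was to flag additives that lower KLF9 and HR, but that could clear a real inhibitor as harmless. With T3 present for this long, even the MCT8 blocker silychristin can raise both genes beyond T3 alone, as can deiodinase inhibition.

So I need the frozen medium. I will quantify T3 and calculate depletion as 1 − (T3 with tissue / T3 without tissue). Uninhibited organoids should remove most of the hormone, and the reference inhibitors should cut that loss by roughly half or more. Provided the references clearly work, I will flag additives that reduce depletion past a cutoff piloted in our line. I must check size and apoptosis too, because dying tissue also consumes less.

For flagged additives, I will request LC-MS/MS for 3,3′-T2 and 3′-T1 and compute T2 / (T2 + T1). A share resembling T3 alone points towards transport, while one approaching unity points towards deiodination.

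These patterns rest on one laboratory's high-dose work. I would have to establish them again before saying anything about dietary exposure levels.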